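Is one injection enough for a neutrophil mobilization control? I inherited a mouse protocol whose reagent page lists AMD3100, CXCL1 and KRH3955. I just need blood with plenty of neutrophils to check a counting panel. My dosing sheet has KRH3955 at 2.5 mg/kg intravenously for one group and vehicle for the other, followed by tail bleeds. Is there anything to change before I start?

Your dosing sheet is fine. KRH3955 is a CXCR4 antagonist that mobilizes neutrophils at that dose without help from CXCL1.

The other two reagents on that page are the ones that need scheduling. Mice can die soon after receiving AMD3100 at 5 mg/kg together with intravenous CXCL1 at 40 µg/kg, so people using both should give AMD3100 a 20-minute head start. The documentation is slight and experience differs from lab to lab, which makes a small, closely monitored trial of that spacing the right check if you ever use them. Your animals receive neither, so you need no second injection or added delay.

Go ahead with a baseline bleed, the single injection and normal welfare monitoring. Handle the vehicle group identically. Small samples at one, two and three hours are a reasonable starting point for choosing a collection time. For each mouse, divide neutrophils per microliter after dosing by its starting value. Keep the absolute numbers as well, since those tell you what range your panel has covered.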